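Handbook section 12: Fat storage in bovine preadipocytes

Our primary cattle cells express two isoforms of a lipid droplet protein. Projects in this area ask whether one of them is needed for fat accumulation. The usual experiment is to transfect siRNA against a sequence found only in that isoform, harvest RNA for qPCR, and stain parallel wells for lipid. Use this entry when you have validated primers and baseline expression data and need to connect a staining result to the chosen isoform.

A quick analysis may credit the target with a change that involves both isoforms. The unmatched sibling often rises or falls reproducibly, depending on the siRNA, and usually by less than the target.

1. Run a pilot, expecting a skewed ratio and uneven knockdown. The evidence comes mainly from a few genes in one mammary line, so directions and sizes must be established in our cells.

2. Transfect siRNAs individually, preferably four per isoform, because two can agree on a phenotype that others fail to reproduce. Include a non-targeting control, an independent control transfection to gauge noise, and a pool against all isoforms.

3. Assay both isoforms and a shared region for every siRNA. This step matters most, since one siRNA's effect on the sibling does not predict another's.

4. Calculate levels relative to control as 2^(−ΔΔCt), and report target T, sibling S and T/S. For illustration, T = 0.2 gives a ratio shift of 0.14 if S = 1.4, but 0.29 if S = 0.7. Assuming S = 1 hides that difference.

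5. Perform three independent transfections, and accept sibling shifts that recur and exceed control variation. To check that the assays agree, confirm that the shared region approximates fT + (1 − f)S, where f is the target's baseline share of the gene's transcripts.

6. Keep siRNAs that lower the target both absolutely and relative to its sibling, even if the sibling moves. Treat roughly equal falls as whole-gene knockdown, since they show no selectivity.

7. Compare staining with T, S and T/S. Attribution is strongest when the phenotype holds whichever way the sibling moves and differs from that of sibling knockdown. Otherwise, sibling changes or off-target effects remain possible. Normal staining with the pool does not settle the matter, because whole-gene knockdown can miss an isoform-specific phenotype.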